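Feeding herbicides to yeast that carries a plant enzyme is meant to reveal which ones the enzyme oxidizes. Nicosulfuron can give no product, although membranes isolated from the yeast convert it readily. It probably enters intact cells poorly. Anything reactive can seem inert when enclosed.

**Exercise.**

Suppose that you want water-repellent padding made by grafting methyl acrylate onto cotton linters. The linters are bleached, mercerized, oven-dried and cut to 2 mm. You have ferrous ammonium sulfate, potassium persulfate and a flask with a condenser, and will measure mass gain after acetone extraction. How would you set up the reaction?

**Solution.** Dissolved reagents must enter a dried solid, and sites that they cannot reach will appear unreactive. Monomer and initiator correspond to the herbicide, and pores probably closed by drying correspond to the yeast's envelope. Cotton could therefore be wrongly rejected. Here the barrier is also the substrate, so it must be reopened.

Dried citrus peel cellulose barely grafts unless reswollen. For cotton this is a suspicion, so compare replicate dry portions with portions stirred for 24 hours in water, at 0.5 g per 100 mL. Graft in that water with equimolar iron and persulfate and 0.24 mol/L monomer, for two hours at 55–65 °C in a fume hood. Extend the soak until grafting levels off before blaming air.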